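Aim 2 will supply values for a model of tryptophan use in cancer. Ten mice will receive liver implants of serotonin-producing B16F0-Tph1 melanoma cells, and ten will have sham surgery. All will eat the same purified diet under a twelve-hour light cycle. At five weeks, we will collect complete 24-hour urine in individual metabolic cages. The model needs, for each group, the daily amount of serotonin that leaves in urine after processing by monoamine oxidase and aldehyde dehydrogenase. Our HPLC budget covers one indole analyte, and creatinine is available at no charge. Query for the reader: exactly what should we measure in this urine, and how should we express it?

Monoamine oxidase converts serotonin to an aldehyde, which aldehyde dehydrogenase oxidises to 5-hydroxyindoleacetic acid, or 5-HIAA. Urinary serotonin and its conjugates have bypassed those steps, while 5-hydroxytryptophol comes from reducing the aldehyde. Missing those products would matter for total serotonin production, but your model asks for the oxidative branch. Further conjugation of 5-HIAA could hide some of that branch, although the acid is readily excreted unchanged and I would expect the free form to dominate.

The HPLC records a concentration, which depends on water output as well as metabolism. Dividing by creatinine is the usual remedy for spot samples, but it assumes comparable creatinine excretion. Five weeks of liver tumour growth could reduce muscle mass and raise the ratio without any extra 5-HIAA leaving the animal. Your complete collections avoid that assumption, since concentration times volume gives the daily amount directly.

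That amount pools tumour and host serotonin, mostly from the gut, which is appropriate because the model needs each group's whole output. The shared purified diet removes concern about serotonin-rich ingredients, and a full day's collection covers the circadian cycle. The remaining link is whether what the mouse excretes reaches the instrument. Small urine volumes dry on the funnel, and 5-HIAA can oxidise while standing, so both losses would bias the amount downward.

Measure 5-HIAA and report nanomoles per mouse per 24 hours, calculated from concentration times total collected volume, with each group's mean and spread and no creatinine normalisation. Collect into chilled, dark, mildly acidified tubes, and rinse each funnel into its sample before measuring the volume. I am confident this matches the quantity your model needs.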